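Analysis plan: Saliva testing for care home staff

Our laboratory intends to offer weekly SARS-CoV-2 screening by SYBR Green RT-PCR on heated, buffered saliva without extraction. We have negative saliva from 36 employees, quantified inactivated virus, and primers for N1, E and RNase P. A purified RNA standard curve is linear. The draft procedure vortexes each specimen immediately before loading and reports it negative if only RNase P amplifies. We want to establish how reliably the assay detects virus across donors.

A hasty analysis would accept every well with only RNase P signal as a true negative. Vortexing just before loading can suppress viral detection, probably by transferring inhibitory particles, while that control still amplifies. Apparent losses can exceed a hundredfold. Letting the particles settle can help, but the evidence is limited and laboratories disagree, so we will test it here.

1. We will fix the Ct cutoff from our standard curve and detection limit, and check each primer set in saliva, because success on purified RNA may not carry over.
2. We will spike each donor's saliva with inactivated virus at about a million genome copies per mL before processing. Pooling would hide donor differences.
3. We will heat at 95 °C for 30 minutes, cool the closed tubes, add an equal volume of 2× TBE-Tween, mix, and divide each specimen between two tubes.
4. One tube will stand upright and undisturbed at room temperature for at least five minutes. We will transfer 5 µL of its upper liquid into 15 µL of master mix, avoiding the sediment. There will be no vortexing, flicking or pipette-mixing between replicate wells, and a disturbed tube will settle again. Centrifugation would require its own validation.
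5. The other tube will be mixed immediately before loading, with the same volumes and replication.
6. We will compare detection rates and Ct delay, defined as observed minus expected Ct. At full efficiency, apparent fold loss equals 2 raised to the delay. Wells without amplification will count as misses.

If the benefit holds, screening will use settled supernatant, and we will report the remaining miss rate. Neither appearance nor RNase P excludes interference, so doubtful negatives will receive a separately spiked aliquot. A failed spike or suspected infection will prompt extraction or a swab, since further dilution and heating are unreliable remedies.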